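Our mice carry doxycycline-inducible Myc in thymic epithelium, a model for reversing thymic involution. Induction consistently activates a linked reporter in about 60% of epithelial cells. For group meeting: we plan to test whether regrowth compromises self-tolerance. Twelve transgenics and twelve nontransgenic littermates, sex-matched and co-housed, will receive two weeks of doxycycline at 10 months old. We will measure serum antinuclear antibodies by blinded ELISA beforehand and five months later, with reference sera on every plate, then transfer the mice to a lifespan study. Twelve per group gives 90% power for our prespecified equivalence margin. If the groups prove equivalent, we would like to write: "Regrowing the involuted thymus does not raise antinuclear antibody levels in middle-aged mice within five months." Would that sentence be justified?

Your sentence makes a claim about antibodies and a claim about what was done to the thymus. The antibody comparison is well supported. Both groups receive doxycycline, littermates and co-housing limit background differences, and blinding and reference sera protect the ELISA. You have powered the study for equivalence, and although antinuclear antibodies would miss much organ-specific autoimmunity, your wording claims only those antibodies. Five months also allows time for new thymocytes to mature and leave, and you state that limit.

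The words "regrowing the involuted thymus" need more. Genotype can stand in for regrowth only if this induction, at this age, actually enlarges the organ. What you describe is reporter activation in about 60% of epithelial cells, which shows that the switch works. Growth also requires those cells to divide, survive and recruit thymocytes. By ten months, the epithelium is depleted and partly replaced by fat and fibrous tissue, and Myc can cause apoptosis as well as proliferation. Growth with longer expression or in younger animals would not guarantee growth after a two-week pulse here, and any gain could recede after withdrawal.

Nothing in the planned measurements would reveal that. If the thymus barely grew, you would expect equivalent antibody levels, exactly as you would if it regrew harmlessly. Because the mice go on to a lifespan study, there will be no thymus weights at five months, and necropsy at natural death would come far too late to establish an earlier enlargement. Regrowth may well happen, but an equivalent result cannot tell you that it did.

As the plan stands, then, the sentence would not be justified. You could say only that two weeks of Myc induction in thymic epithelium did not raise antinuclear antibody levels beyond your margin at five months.

The stronger wording depends on which individual mice regrow. Any transgenic whose thymus stays small is effectively another control, and counting it as treated favors the very equivalence you hope to report.

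How common such animals are cannot be inferred from your design. Experimental results suggest that they can be the majority, with only about a third regaining a large thymus even though reporter activation is similar throughout. The supporting evidence is modest, so treat that as a planning figure. It implies that your twelve transgenics might contain just four responders, whose antibody change would be diluted threefold in the group mean.

Induce 36 or more transgenics to obtain about twelve responders, and measure every thymus by ultrasound around the final serum collection. This checks the response fraction directly and leaves the animals available for the lifespan study. Anchor the definition of enlargement to cell counts from a separate calibration set, and apply it blind to the ELISA. Analyze mice with regrowth, mice without it and littermates separately. Write your sentence, ending it with "five months later," only if the comparison of regrown mice with littermates falls within your margin.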